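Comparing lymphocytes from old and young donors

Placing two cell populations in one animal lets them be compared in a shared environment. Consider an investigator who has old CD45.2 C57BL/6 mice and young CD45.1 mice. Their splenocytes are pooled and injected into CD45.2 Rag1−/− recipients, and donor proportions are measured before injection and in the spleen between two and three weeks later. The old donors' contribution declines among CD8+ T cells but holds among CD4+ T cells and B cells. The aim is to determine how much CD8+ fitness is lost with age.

These donors differ in strain as well as age, and normalizing to the inoculum leaves both differences in the result. Strain alone can put CD45.1 CD8+ cells ahead by a factor of two to ten in this host. Because CD4+ and B cells can remain balanced at the same time, they cannot serve as internal controls.

To isolate age, include young CD45.2 donors from the same colony as the old mice in every experiment. Test both ages against one pool of young CD45.1 cells, holding recipients, sex, dose and sampling day constant. For each recipient and lineage, calculate

L = log2(R at harvest/R at injection), where R = CD45.2/CD45.1.

The age effect is mean L for old donors minus mean L for young CD45.2 donors, provided that age and strain effects multiply. Give its confidence interval, with experiment as a blocking factor. Old cells are impaired only to the extent that they fare worse than young cells of their own strain.

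The strain effect has been characterized only narrowly. Other tissues, later harvests and CD45.1 hosts each require their own young-versus-young comparison.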